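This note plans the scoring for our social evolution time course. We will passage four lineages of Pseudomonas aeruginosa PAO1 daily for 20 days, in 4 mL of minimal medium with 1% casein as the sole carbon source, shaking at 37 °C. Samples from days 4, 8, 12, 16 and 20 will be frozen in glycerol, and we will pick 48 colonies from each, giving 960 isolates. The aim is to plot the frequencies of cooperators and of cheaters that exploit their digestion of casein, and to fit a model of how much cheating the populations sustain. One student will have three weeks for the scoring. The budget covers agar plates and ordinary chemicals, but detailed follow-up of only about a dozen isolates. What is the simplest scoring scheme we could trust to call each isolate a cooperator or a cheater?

What would I try first? I would spot isolates on skim-milk agar and score clearing. Cheaters in casein medium are commonly lasR mutants, which make little of the quorum-regulated proteases, and 960 spots are manageable in three weeks.

Could a cheater still make a halo? Yes, residual protease or partial recovery of Rhl signalling could produce clearing, especially after long incubation. A fixed reading time, with ancestral PAO1 and a known lasR mutant alongside, helps with that. Could poor growth or a neighbour's halo mislead me? Both are visible, and wide spacing prevents the latter.

Does a missing halo establish cheating, though? It shows low secretion on that agar, whereas exploitation means depending on others' digestion in the passage medium. Casein as the sole carbon source makes that inference reasonable, but milk agar supplies other nutrients, and a dense colony retains signals and enzymes that shaking disperses. After 20 days of evolution, an isolate might clear milk yet be unable to support itself in liquid, or clear weakly yet grow adequately. Either error could change over time and distort the fitted curve.

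Would a dozen follow-ups settle this? They might reveal disagreement, but could not correct frequencies across twenty samples. Can I instead test self-sufficiency cheaply in every isolate? Yes, growth alone in the passage medium needs only casein, salts and reusable tubes. Dividing 960 isolates into eight batches gives 120 tubes each, which is feasible. Could failure there merely reflect auxotrophy or sickness? It could, so the plate should use the same minimal salts with predigested casein added to the milk, showing whether an isolate grows once digestion is done for it.

I would therefore give every isolate one spot and one shaken casein tube, using a small, standardised inoculum and reading times set by the two controls. I would call halo-positive, independent growers cooperators, call healthy halo-negative isolates that fail alone putative cheaters, and report the rest separately. I expect most to agree, with moderate confidence and less for late samples. Before fitting, I would spend the dozen follow-ups on competitions against the ancestor, checking that putative cheaters and discordant types actually gain from rarity.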